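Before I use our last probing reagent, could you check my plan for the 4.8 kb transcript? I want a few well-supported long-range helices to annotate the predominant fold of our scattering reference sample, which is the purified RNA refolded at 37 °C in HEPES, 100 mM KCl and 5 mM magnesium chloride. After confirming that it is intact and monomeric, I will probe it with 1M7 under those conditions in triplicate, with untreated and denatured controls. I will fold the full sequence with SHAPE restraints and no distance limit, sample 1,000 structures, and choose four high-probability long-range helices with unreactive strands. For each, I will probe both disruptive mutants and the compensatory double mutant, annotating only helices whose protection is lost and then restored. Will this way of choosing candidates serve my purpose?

Long-range pairs are among the least reliable predictions for a 4.8 kb RNA. SHAPE reports whether a nucleotide is constrained without identifying its partner, and your 1,000 structures all come from one energy model, so a high probability can be confidently wrong. However, you are using those probabilities only to nominate candidates. A wrong nomination should fail the mutation test, costing reagent without putting a false helix in your annotation.

Choosing probable helices with unreactive strands also favors stable, well-populated pairings. An RNA this long may refold into several conformations, and a helix present in only a minority could easily be passed over. That would be a serious bias in a search for switches or a complete set of contacts. You want a few features of the predominant fold, so it works in your favor.

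Could a strand look protected because it pairs with something else in most molecules? It could, but then disrupting its supposed partner should leave most of that protection intact. Clear loss with each disruptive mutant, followed by restoration in the double, is difficult to explain through a rare conformation, since the signal averages over the population. A freed strand might instead find a new partner and stay unreactive, causing you to discard a real helix. That would shorten your list, which your purpose tolerates.

The remaining concern is whether you are probing the same material that scatters. You are using the purified, refolded RNA in the reference conditions, so its fold inside cells is irrelevant. Confirming that it is intact and monomeric deals with fragments and with pairing between molecules, which could otherwise mimic a long-range contact. Because 1M7 reacts and hydrolyzes quickly, the sample has little time to change during probing, and your controls account for background and nucleotide-specific detection.

Yes, this selection serves your purpose, and I would use the reagent as planned. I cannot promise that all four candidates will pass, but those that do will be well-supported helices of the predominant fold.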